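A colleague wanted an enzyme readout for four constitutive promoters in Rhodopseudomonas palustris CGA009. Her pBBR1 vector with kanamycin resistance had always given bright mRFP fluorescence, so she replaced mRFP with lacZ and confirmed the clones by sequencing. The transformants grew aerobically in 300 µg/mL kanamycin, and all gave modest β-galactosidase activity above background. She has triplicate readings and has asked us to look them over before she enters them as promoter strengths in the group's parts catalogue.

These readings cannot yet be called promoter strengths, because success with mRFP does not validate the lacZ plasmid. In this strain, that cargo swap can leave kanamycin cultures with less than one plasmid per chromosome. The flask still turns cloudy, and the remaining carriers still make enzyme. Slow, reversible inhibition by kanamycin may explain this, although the cause is unproven.

She should rebuild one lacZ construct with gentamicin resistance, select at 300 µg/mL, and grow it beside the original. Both reporters should be shielded from marker transcription by a terminator or a reversed cassette. She should then extract total DNA at mid-exponential phase and quantify the marker and dxs by qPCR, using standard curves with 90–110% efficiency. Marker copies divided by dxs copies gives plasmids per chromosome, and a value below one means poor maintenance.

Alongside this, she should time how quickly each drug arrests wild type, then plate without drug and allow ten days for survivors. Fast, irreversible arrest is the goal.

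If the original fails, she should remeasure all four promoters in the validated gentamicin backbone. Extra kanamycin slows growth with no demonstrated benefit.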